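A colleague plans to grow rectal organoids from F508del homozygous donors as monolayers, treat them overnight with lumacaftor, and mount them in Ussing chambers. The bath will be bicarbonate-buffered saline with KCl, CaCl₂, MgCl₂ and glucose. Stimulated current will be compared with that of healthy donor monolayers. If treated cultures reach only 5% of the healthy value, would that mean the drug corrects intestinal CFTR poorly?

That result would not be enough, because the proposed bath has no phosphate. In FRT and primary human airway epithelia, its absence cuts the stimulated current of lumacaftor-rescued F508del-CFTR by a factor of roughly 2.5 to 4, with no detectable effect on wild-type. A healthy reference therefore should not cancel it. Whether rectal monolayers behave the same way is a risk to check before interpreting the percentage.

Split treated monolayers from each donor between two Krebs-Ringer baths, one containing 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ and one containing neither. Equalize potassium, chloride and pH, and have apical sodium in both. Stimulate them side by side and compare the current sensitive to CFTRinh-172. Include vehicle and healthy monolayers in each bath, so that each percentage has its own reference.

If the baths agree, missing phosphate does not explain the weak rescue. If phosphate gives more current, record the donor series with it, borrow no conversion factor from airway cells, and report the rescue together with the buffer used.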